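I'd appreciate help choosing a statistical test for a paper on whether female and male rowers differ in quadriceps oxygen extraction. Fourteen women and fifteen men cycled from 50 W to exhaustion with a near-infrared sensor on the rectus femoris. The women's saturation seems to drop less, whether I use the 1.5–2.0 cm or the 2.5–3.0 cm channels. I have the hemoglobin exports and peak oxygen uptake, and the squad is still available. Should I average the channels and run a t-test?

Light reaching either pair of channels has sampled fat as well as muscle, and fat's saturation changes less during exercise. The slope calculation largely removes thin absorbers such as skin pigment, but a few millimeters of fat can shrink both measured falls similarly. Women often carry more thigh fat, even when highly trained, so your t-test could find a difference between muscles that behave identically.

First, bring the squad back soon and measure adipose thickness at the sensor site in everyone. Your conclusion depends more on this than on the choice of test.

Next, keep the pairs separate. Add oxygenated and deoxygenated hemoglobin, myoglobin included, to get HbT = HbO + HbR, and take SmO2 = 100 × HbO/HbT. Each rower's fall is the value at 50 W minus that at exhaustion. Light work makes a better baseline than rest because starting to pedal can itself shift the reading.

Then look for layering with 100 × (HbT_long − HbT_short)/HbT_short. A positive percentage suggests that the deeper channels see more hemoglobin-rich muscle beneath fat, however well the saturations match.

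Now plot fall against thickness, marking the sexes, and fit fall = a + b × thickness for each pair. Report b and its confidence interval. A negative b supports dilution, especially if it persists within each sex and after allowing for peak oxygen uptake. A flat line in a squad this small would not rule dilution out.

Finally, address your question with fall = a + b × thickness + c × sex, reporting c with its interval. If the sexes barely overlap in thickness, say that these data cannot separate the two explanations.

Describe thickness-dependent falls as probably attenuated. Evidence for this effect is limited and correlational, so adjustment will not give you true muscle values. If you cannot obtain thicknesses, state that fat's contribution is unknown and avoid attributing the gap to oxygen extraction.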